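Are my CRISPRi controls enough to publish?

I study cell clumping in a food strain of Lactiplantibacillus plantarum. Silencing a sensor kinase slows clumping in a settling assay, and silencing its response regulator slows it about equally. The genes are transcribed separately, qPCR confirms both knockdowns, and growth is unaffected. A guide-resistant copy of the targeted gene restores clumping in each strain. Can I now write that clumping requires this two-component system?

Best answer: You first need a strain with both genes silenced together.

Each knockdown leaves one partner behind. A kinase without its regulator may phosphorylate other regulators, while a regulator without its kinase may pick up phosphate elsewhere and stay switched on. Either could disturb clumping even if cells can clump without the system. Your guide-resistant copies restore the missing function and the partnership at once, so rescue fits both explanations.

1. Express both guides in one strain. They share a supply of dCas9, so confirm that each target is repressed as strongly as before.
2. Rescue that strain with resistant copies of both genes at near-native levels. Include matching empty-vector and non-targeting controls.
3. Assay everything together, using independent cultures. Compare the dual knockdown directly with the non-targeting strain and each single knockdown.
4. Base your claim on the dual knockdown. A defect that both genes rescue shows that normal clumping needs the system. If the confidence interval excludes any defect you would consider meaningful, your single knockdowns no longer support a requirement. A nonsignificant difference is insufficient. Because CRISPRi leaves some protein, confirm dispensability with an unmarked double deletion.
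5. If only the singles are impaired, return each resistant gene alone to the dual knockdown. A returning defect implicates that protein, and a phosphorylation-site variant tests whether phosphotransfer is involved. Measure partner and neighbouring transcripts too, since CRISPRi can silence downstream genes.
6. For any RNA-seq, draw candidate targets from the dual knockdown against the control, and treat changes found only in singles as possible side effects.

The evidence for this problem is thin and comes from knockouts, with the mechanism unproven, so let your own strain decide. Normal clumping would still leave room for redundancy or a role in other media. For now, you can write that silencing either gene impairs clumping.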